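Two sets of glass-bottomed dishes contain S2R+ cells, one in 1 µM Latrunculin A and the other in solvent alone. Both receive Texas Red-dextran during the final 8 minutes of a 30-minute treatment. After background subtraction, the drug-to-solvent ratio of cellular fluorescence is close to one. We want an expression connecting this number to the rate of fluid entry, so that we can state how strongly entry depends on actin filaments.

Reading that ratio as normal entry could overlook an inhibition of more than half. These cells lose some 40% of stored dextran in five minutes, and the drug impedes that loss too.

Let dextran arrive at rate J in a single pool that empties with rate constant k. Integrating dF/dt = J − kF from zero gives F = (J/k)(1 − exp(−kt)). Suppose treatment halves J and stops exit, giving F = Jt/2. The ratio becomes

R = kt/[2(1 − exp(−kt))].

For an illustrative k of 0.2 per minute, R is 1.0 at eight minutes but 0.55 at one minute, near the true 0.5. Expanding the exponential gives F ≈ Jt(1 − kt/2), so a 10% tolerance requires t < 0.2/k.

Accordingly, measure entry with individually timed 1-minute pulses at 1–2 mg/mL. Obtain k independently by loading untreated cells for two hours, washing, and recording the initial fractional loss per minute in drug and in solvent. One pool is a simplification, and this estimate may miss fast recycling, so confirm that control uptake is linear around one minute.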